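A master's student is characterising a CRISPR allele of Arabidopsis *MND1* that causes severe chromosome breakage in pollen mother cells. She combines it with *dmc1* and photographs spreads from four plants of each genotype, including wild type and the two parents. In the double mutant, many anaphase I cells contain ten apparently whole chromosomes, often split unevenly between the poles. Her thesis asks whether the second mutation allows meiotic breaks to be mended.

**Question 1. Do her photographs demonstrate repair?**

They do not. Sisters remain joined at their centromeres until anaphase II, and a broken chromatid can pass for a whole one until then. Cohesion is the likely reason, though direct evidence is lacking. The uneven split says nothing about breakage, because univalents segregate randomly.

**Question 2. What should she measure next?**

She should examine roughly 50 or more cells per genotype between anaphase II and early telophase II, keeping metaphase II apart. For each plant and stage, she calculates fragmented cells divided by cells scored. She also counts fragments and bridges per cell, which can reveal partial repair even when every cell is damaged. Finally, she counts seeds per silique.

**Question 3. Which outcome would justify saying that repair is restored?**

With plants as replicates, the double mutant must stay about as free of fragments as *dmc1* after sisters separate, and breaks must be shown to form. Its seed set should approach that of *dmc1*. If nearly every anaphase II cell is fragmented, repair remains defective, however good the first division looks.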